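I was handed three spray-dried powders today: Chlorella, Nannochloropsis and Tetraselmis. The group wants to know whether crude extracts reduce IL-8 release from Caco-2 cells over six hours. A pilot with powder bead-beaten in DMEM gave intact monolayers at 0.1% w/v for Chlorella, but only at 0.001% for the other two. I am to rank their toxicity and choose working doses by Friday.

What actually went into those wells? The algae did, along with whatever growth medium dried onto them, even on freshwater Chlorella. Once that dissolves in a lysate, I cannot spin or filter it out. It might lower the tolerated dose slightly or by orders of magnitude, so I cannot correct the pilot ranking by arithmetic. I need to wash all three powders before breaking them.

I'll suspend each gently at 10% w/v in isotonic DMEM, pellet at the lowest effective speed, and repeat, saving both supernatants. Then I'll restore the starting volume, bead-beat at 4°C, confirm breakage and clear debris at 200 × g for 10 minutes.

Washed and unwashed extracts will run together for six hours, in tenfold steps from 1% to 0.0001%. After refining each washed limit, I'll use half and confirm viability.

Salts are only a suspect, and I could be removing algal compounds too. I'll test the supernatants at powder-equivalent doses, washing again if the second is toxic. I'll also compare protein and pigment across fractions, since an emptied extract would look harmless.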